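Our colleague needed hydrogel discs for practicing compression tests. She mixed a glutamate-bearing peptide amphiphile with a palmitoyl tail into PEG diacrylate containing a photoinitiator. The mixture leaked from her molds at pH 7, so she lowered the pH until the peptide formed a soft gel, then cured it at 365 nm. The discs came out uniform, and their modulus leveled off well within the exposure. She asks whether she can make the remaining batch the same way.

She can go ahead. Acidifying before irradiation deserves a second look when the amphiphile carries a diacetylene. That group polymerizes within the assembled fiber and needs its neighbors at a particular spacing and orientation. Suppressing the peptide's charge can then give a firmer gel but less polymer, apparently because the packing changes. With such a molecule, one would start at pH 7, even if it stayed liquid, and choose the pH by measuring polymer absorbance.

Her amphiphile has a palmitoyl tail, which is saturated and is not meant to polymerize. The light cures the dissolved PEG diacrylate through a radical reaction between mobile chain ends, and those ends need no alignment within peptide fibers. The acid is there to keep the mixture in the mold, so whether it gels is a sensible way to judge how much to add.

She should record the pH she reached, keep the same concentrations, disc thickness and exposure, and check the modulus of a few finished discs as usual.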